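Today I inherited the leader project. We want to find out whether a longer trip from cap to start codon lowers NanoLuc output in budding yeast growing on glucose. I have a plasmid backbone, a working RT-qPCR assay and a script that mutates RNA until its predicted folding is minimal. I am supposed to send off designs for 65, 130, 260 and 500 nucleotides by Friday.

The quick route is to optimize 500 bases and chop. But what will the script do to avoid pairs? It will skew the alphabet, possibly filling the leader with short cytosine-rich motifs that repress initiation. I would then be increasing motif dose with every increase in length.

So the exclusions go into the script first: no known repressive motifs and no upstream start codons, even across cloning junctions. Until I have a motif list, I will prohibit neighboring cytosines, remembering that this shortcut is untested. I will also lock the first 45 bases and the start context, since chopping at the cap could change recruitment.

Then I can select for low pairing and varied short subsequences, shorten from within, and refold each complete mRNA. I will count motifs and adenine-rich tracts at all four lengths. The order should include an independent 260-base design and a distant hairpin control.

With starts confirmed, I tentatively expect light per mRNA to roughly halve, though my reporter may differ. A far larger loss means checking the added segments and replacing suspects at equal length.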